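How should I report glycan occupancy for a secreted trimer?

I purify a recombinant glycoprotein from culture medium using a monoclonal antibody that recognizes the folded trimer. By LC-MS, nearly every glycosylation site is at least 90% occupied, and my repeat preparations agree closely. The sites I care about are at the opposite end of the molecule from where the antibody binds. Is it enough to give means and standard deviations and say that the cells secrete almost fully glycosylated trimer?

Your data support that statement only for the trimers the antibody caught. An antibody that depends on conformation selects whole molecules, so even remote sites can read 20 percentage points or more too high. A site that looks 10% empty might be 30% empty overall. Your repeats all share that selection, however closely they agree.

Express a tagged version in at least two independent cultures and divide each harvest. Purify half as before. Capture the rest through the tag, then remove monomers and dimers by size exclusion and check the trimer on a native gel. Process both halves identically and calculate glycosylated signal/(glycosylated + unglycosylated signal).

At each site, compare the gap between routes with the scatter between cultures. An average over sites can bury the few that differ. Quote the tag-purified values for secreted trimer, and label both sets by route.

If you cannot make more protein, describe your results as applying to the antibody-bound fraction and say that overall vacancy may be substantially higher. The evidence on this bias is too narrow to justify subtracting a standard amount.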